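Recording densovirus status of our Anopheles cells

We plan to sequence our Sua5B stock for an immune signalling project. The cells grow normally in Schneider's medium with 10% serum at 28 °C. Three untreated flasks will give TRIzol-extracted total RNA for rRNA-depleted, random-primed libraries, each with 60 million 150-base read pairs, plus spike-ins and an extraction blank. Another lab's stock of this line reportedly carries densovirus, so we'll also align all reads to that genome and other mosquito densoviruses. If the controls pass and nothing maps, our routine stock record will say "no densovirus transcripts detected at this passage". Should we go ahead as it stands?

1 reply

Densoviruses have single-stranded DNA genomes, and TRIzol sends most DNA away from the aqueous phase you collect, so the first question is whether the evidence would reach your library. For a claim about viral genomes, that loss would matter. Your record concerns transcripts, however, and an active infection makes nonstructural and capsid messenger RNAs that will be recovered with the cellular RNA. Virions discarded with the medium do not change that.

Library preparation offers no obvious place to lose those messages either. Ribosomal depletion targets unrelated sequences, and random priming works regardless of polyadenylation. Depletion can be inefficient with mosquito rRNA, but even if nine tenths of your reads were wasted, each flask would leave about six million useful pairs. A persistent infection expressing its genes in an appreciable share of cells should be visible at that depth, and the spike-ins will show whether the libraries performed properly.

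Could viral reads be present but fail to map? Divergence is a weak concern when your references include the virus reported from this very line along with its relatives. Filtering against the host first could discard reads resembling integrated viral fragments, but you are aligning all reads. Such fragments, or a little carried-over DNA, would in any case tend to produce hits needing interpretation, and would not explain an empty result.

That leaves silent viral DNA or infection in a very rare cell. Normal growth cannot exclude either, since densoviruses can persist without visible damage. Your wording already allows for both, though, because it reports what was detected and at which passage, without declaring the stock virus-free. The other lab's finding would not contradict yours, as separately maintained stocks can differ. A DNA PCR would address a broader claim than this routine entry makes.

Yes, go ahead as it stands. If the controls pass and nothing maps, I see very little room for doubt that "no densovirus transcripts detected at this passage" is the right entry.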